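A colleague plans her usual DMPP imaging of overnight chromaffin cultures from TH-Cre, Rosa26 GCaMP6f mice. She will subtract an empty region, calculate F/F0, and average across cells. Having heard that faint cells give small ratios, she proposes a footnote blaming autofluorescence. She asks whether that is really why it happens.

Her footnote claims too much. With this patchy driver, faint cells do give ratios seven- to eightfold smaller, with nearly unchanged timing, but the cause is unproven. Weak expression could let autofluorescence dilute the response, or these cells could have lower resting calcium and a smaller rise.

She should report the brightness groups separately. To probe the cause, she should follow DMPP with ionomycin and high calcium, subtracting reporter-negative cells' signal. A much lower maximum, reached to a similar fraction, would support weak expression. Her future cultures should use Sox10-Cre for complete labeling and dependably large responses.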